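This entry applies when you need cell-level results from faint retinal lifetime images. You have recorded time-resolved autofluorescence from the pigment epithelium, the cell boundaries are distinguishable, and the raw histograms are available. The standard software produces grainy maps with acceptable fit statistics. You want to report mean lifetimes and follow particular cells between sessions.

Fit one summed decay per cell, and expect longer mean lifetimes than your pixel-kernel maps show. Kernels may sample the slow tail too sparsely, even when their fit statistics pass.

Segment the clearest channel, exclude incomplete cells and one-pixel edges, and sum the unsmoothed histograms. Apply a biexponential maximum likelihood fit to cells with 300 photons or more. Report τm = a₁τ₁ + (1 − a₁)τ₂, where a₁ is the fractional amplitude.

If lifetimes rise, quantify the shift by processing identical recordings both ways. Results elsewhere are inconsistent, and the cause is unconfirmed. Check count dependence by randomly thinning cell histograms to kernel levels, and check estimator dependence with a Bayesian refit. A flat plot of lifetime against brightness does not rule out an offset. Never compare groups processed differently.

If a cell's components jump between sessions, that is expected even after pooling. Track its phasor instead: g = Σh(t)cos(ωt)/N and s = Σh(t)sin(ωt)/N, where N is the total count in histogram h and ω is 2π times the laser's pulse frequency.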